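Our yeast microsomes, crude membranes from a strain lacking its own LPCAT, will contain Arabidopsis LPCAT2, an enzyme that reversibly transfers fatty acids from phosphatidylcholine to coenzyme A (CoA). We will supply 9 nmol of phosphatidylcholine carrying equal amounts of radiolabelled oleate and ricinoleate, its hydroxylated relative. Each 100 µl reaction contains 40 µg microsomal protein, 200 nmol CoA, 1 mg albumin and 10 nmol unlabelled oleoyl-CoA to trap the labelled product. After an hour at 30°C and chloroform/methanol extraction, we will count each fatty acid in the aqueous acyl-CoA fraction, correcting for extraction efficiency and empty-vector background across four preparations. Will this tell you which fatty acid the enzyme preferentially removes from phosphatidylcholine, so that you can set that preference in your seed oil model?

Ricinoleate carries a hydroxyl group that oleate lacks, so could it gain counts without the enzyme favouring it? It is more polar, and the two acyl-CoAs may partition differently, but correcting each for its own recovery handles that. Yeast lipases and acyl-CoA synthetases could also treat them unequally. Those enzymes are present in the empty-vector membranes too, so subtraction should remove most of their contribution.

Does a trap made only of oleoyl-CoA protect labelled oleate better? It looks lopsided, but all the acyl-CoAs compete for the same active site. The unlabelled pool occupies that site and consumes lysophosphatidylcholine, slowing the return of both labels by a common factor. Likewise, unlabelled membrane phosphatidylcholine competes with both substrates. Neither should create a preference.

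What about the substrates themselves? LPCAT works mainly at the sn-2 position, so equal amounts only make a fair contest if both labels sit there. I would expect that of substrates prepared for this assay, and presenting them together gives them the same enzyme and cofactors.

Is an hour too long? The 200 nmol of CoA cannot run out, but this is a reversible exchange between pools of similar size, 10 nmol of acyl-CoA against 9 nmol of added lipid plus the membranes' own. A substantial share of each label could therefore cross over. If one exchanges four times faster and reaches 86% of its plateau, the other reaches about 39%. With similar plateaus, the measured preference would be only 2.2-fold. That calculation assumes that every released chain stays on CoA or returns to the lipid. Could the yeast enzymes in these membranes destroy the product instead? Hydrolysis would send its label into the uncounted chloroform phase. Empty-vector subtraction removes label that yeast enzymes add, but cannot replace LPCAT product that they take away. If the two esters differ in stability, even the winner could change.

Nothing in the recipe predicts whether they do. The answer is an empirical one, though the measurements behind it are few: yeast thioesterases attack ricinoleoyl-CoA much more readily, while albumin shelters oleoyl-CoA. Released ricinoleate therefore turns up almost entirely as free acid. One chromatography lane of the chloroform phase beside its empty-vector control would reveal this.

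As planned, then, the assay is very likely to mislead my model. I would measure removal as acyl-CoA plus free acid for each chain, across both phases and above background. Earlier time points will keep the ratio within the linear range, and a reaction with enough DTNB to scavenge all CoA will test whether the free acid really depends on transfer.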